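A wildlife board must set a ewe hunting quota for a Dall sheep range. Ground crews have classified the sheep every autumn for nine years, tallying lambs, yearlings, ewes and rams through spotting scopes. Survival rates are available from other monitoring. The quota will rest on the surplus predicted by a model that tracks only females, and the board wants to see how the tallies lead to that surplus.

Divide lambs by ewes plus all yearlings, and apply this ratio, R, to adult females plus twice the yearling females.

Suppose crews encounter A adult ewes and Y yearlings of each sex, but call an unknown, changing number m of those yearlings ewes. They record A + m ewes and 2Y − m yearlings. Lambs per ewe therefore falls as m rises, understating the surplus. Adding the columns cancels m, leaving A + 2Y. Hence, at that same census:

Female lambs = 0.5 × R × (A + 2Y).

The 0.5 selects daughters. The 2Y rebuilds the denominator without implying that yearlings breed.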